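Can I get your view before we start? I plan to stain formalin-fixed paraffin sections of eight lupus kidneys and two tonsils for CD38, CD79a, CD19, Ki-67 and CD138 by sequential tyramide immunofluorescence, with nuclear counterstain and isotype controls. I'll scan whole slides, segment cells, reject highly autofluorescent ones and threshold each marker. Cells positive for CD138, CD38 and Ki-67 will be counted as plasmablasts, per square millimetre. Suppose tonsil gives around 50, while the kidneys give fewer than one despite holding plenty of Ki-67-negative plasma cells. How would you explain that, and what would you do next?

A B cell becoming a plasmablast raises CD38, gains CD138 while still dividing, and then leaves the cycle and loses Ki-67. An early plasmablast could therefore be fixed before it expresses CD138 and escape the rule. However, the same rule finds about 50 per square millimetre in tonsil, so it captures a real proliferating stage. To erase a fiftyfold gap, nearly all renal plasmablasts would have to stay CD138-negative beside plasma cells that stain well. Some undercounting is plausible, but that much is unlikely.

The cell might also lose Ki-67 while awaiting fixation. A needle core usually reaches formalin within minutes and fixes quickly, leaving little time for a cycling cell to clear the protein. Occasional positive tubular or lymphoid nuclei would confirm preservation in each block.

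Tonsil is also more densely lymphoid, which inflates a comparison by area. With plenty of renal plasma cells present, though, a shortage of lineage cells cannot be the whole explanation.

The likeliest reading is that the kidneys' antibody-secreting cells are overwhelmingly non-dividing plasma cells, with little local plasmablast proliferation at biopsy. They may have arisen elsewhere or during an earlier local burst, and Ki-67 negativity does not establish longevity. The next step is to report the Ki-67-positive fraction of CD38-positive, CD138-positive cells in each tissue, check the existing images for CD79a-positive, CD38-bright, Ki-67-positive cells lacking CD138, and review treatment before biopsy. Paired blood and kidney receptor sequencing could then address their origin.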